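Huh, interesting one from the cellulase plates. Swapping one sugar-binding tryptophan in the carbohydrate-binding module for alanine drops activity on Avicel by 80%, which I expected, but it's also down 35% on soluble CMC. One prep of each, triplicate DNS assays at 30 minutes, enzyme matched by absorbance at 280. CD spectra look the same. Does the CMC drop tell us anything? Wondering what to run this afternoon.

Not yet, because a 35% difference between single preps could easily reflect the amount of active enzyme. The much larger Avicel loss still fits a binding defect, with the Avicel to CMC activity ratio falling to about 30% of wild type.

I would consider these explanations, in order:

1. The preps differ in purity or active fraction. A280 counts contaminants and inactive protein, and CD can miss both. Check the extinction coefficient too, as losing a tryptophan lowers it by about 5,500 per molar per centimetre. However, ignoring that would mean you added extra mutant, so correcting it would widen the gap.

2. The endpoint is misleading you. CMC hydrolysis slows as accessible sites run out, which usually compresses differences, while DNS is unreliable near its detection limit and can exaggerate them. Initial rates within the standard curve address both.

3. The module really helps on CMC. This is plausible if it binds single chains or unsubstituted stretches, though less so for a flat binding face specialised for crystalline cellulose.

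This afternoon, I would compare both preps on a small substrate that should not benefit from the module, such as p-nitrophenyl cellobioside, provided your enzyme cleaves it. Try 2 mM in your usual buffer, stop with sodium carbonate and read at 405 nm. Meanwhile, spin the stocks, reread A280 and run 1 and 2 µg of each on a gel. Repeat the CMC assay at two enzyme concentrations, sampling at 0, 5, 10, 20 and 30 minutes, and boil all the DNS samples together with the standards.

If the mutant is also down about 35% on the small substrate, suspect the prep and normalise to that activity. If it matches wild type there but stays low on CMC, the module probably contributes. Confirm that with independent preps, which are also your fallback if the small substrate doesn't work. A construct containing only the catalytic domain would then show how much the module adds.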